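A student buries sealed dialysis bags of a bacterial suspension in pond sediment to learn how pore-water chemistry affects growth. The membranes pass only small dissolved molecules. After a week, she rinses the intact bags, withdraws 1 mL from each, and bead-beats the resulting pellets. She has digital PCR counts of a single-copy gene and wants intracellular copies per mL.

A volume V containing N copies per mL, extracted with recovery r into E µL, gives concentration c = NVr/E. Therefore N = cE/(Vr).

When sediment enters the bead tube, it adds attached cells but can depress r enough to lower total yield. That effect is inconsistent across labs, so anyone extracting sediment should check it with whole-cell spikes.

Here the membranes exclude every grain, leaving no solids to remove. She should keep beating whole pellets and apply the formula with V = 1 mL, taking r from an ordinary counted-cell control.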